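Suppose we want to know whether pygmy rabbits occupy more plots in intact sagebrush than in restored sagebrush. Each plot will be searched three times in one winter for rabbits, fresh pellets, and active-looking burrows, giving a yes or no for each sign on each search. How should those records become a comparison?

A hasty pooled estimate would count a plot as occupied even if its only pellets came from a cottontail.

To see why, let z be 1 for an occupied plot and 0 otherwise. Sign s is recorded with probability p_s in the first case and f_s in the second. Combining the cases gives

P(y_s = 1) = z·p_s + (1−z)·f_s.

The standard model assumes f_s = 0, so any record forces z = 1. Freeing f_s requires an anchor, supplied by unambiguous observations whose false rate stays at zero. In American pikas, this sign-specific model lowers estimated initial occupancy by about a quarter, though it isn't known to be more accurate.

Only plots lacking unambiguous evidence can lose their certain status. So grade each rabbit observation, count the plots with only ambiguous records, zero those records, and refit the standard model. Keep it if the habitat conclusion holds. Otherwise, put cameras on a sample of those plots that winter, adding confirmed plots to show that cameras catch residents. Try freeing f_s if many prove empty, or modeling uneven detection if most are used.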